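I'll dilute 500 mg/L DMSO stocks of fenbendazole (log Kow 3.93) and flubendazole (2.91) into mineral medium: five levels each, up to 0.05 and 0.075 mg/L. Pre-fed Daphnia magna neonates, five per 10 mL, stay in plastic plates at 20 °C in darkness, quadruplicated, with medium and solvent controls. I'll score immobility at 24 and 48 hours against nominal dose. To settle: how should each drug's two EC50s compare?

Both readings come from the same animals, and those immobilised at 24 hours will seldom recover under continued exposure. Benzimidazoles bind tubulin, so damage develops gradually as cells fail to divide and transport material. The second day allows more uptake and more injury, and should bring down animals at concentrations they initially tolerated.

Could loss to the plastic upset this? Fenbendazole, as the more hydrophobic drug, is the likelier to sorb, leaving less in the water than the nominal dose. That would raise its apparent EC50s and might narrow the gap between them. To reverse their order, though, exposure would have to fall so far that immobilised animals recovered faster than others succumbed, which is unlikely with this kind of damage. I'll label the values as nominal, and the comparison stands.

DMSO reaches only 0.01% and 0.015% by volume, well below harmful levels, and pre-fed neonates normally manage 48 hours without food. The controls will check both points.

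With twenty animals per level, I'll fit each time point separately and give confidence intervals. If fewer than half are immobile at the top dose after 24 hours, I'll enter that EC50 as greater than 0.05 mg/L for fenbendazole or greater than 0.075 mg/L for flubendazole.

For each drug, the 48-hour EC50 should be lower than the 24-hour EC50, meaning greater apparent toxicity with longer exposure.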